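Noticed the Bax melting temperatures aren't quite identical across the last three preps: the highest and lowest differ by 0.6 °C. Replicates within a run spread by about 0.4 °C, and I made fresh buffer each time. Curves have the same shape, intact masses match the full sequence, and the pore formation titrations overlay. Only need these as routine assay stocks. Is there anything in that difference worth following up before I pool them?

No, there is nothing there that I would follow up, so go ahead and pool them. A range of 0.6 °C across three preps is barely more than the 0.4 °C you see between replicates in one run, and comparisons between runs normally vary a little more. Small differences in pH or salt between fresh buffers could easily account for the rest. Matching masses, matching curve shapes and overlapping pore formation titrations are good evidence that the preps are equivalent, and the titrations test exactly what you need from an assay stock.

Combine them on ice in the same storage buffer and mix gently without vortexing. Keep to detergent-free tubes and buffers, since detergents such as Triton and octyl glucoside can activate Bax. Spin the pool for about ten minutes at top speed in a cold microfuge, measure A280 on the supernatant against the storage buffer, and avoid concentrating it further unless you need to, because that encourages oligomerisation. Then snap freeze single-use aliquots in low-binding tubes and store them at −80 °C.

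If the preps are already frozen in small aliquots, I would skip the physical pooling and simply use them interchangeably, which saves a freeze and thaw. Pooling is mainly worthwhile when the material is still unfrozen or you want one uniform lot for a long series of experiments.

The first time you use the pooled stock, keep that titration and its Bax-only background as your reference for the lot. They will give you a handy comparison for older aliquots and for the next prep.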